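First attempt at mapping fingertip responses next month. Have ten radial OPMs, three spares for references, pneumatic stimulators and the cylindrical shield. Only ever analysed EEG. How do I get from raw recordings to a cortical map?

Fit one dipole per finger in MNE-Python and display them on the participant's MRI, or a scaled template for rougher positions. Unlike EEG, you need sensor orientations as well as positions, so scan the holder and face for coregistration.

Centre the array over contralateral C3 or C4, support the head, and collect about 400 taps per finger, interleaved roughly 500 ms apart. Measure the pneumatic delay, often tens of milliseconds.

Convert to tesla, filter at 1 to 80 Hz, notch the mains, drop bad channels and regress out the three orthogonally mounted references. Try first-order homogeneous field correction for leftover interference, projecting both data and lead fields. It shrinks responses but can shrink noise more, so keep it if signal-to-noise ratio improves and sources stay plausible. Reject artefacts and average. Fit the first clear peak, around 40 to 60 ms after touch, using a single shell model and baseline noise covariance (rank reduced by three after correction).

Pilot thumb against little finger, expecting the thumb roughly 1 to 1.5 cm more lateral and inferior. Adjacent fingers may be unresolvable.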